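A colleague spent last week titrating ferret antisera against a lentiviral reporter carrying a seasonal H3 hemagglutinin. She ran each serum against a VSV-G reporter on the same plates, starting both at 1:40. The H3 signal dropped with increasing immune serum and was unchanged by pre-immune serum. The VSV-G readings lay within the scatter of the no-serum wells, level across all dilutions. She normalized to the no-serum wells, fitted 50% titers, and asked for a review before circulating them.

Her analysis is sound, and the titers can go out. VSV-G becomes a poor control when the serum itself inhibits it, which ferret serum can do even after heat inactivation and receptor-destroying enzyme treatment. That would appear as a loss of VSV-G signal in the most concentrated wells, with recovery on dilution.

Her own plates settle the matter. Every serum was tested against VSV-G under the assay's conditions and over the full range used for the titers, and the curves were flat. A control that has been shown to behave this way needs no replacement, so there is no reason to repeat the work with another envelope.

The usual calculation applies: percent infectivity is 100 × (signal with serum − background) / (signal without serum − background), and the titer is the reciprocal dilution at which the fitted curve crosses 50%. The unaffected control and the inactive pre-immune sera together support H3-specific neutralization. She should include both sets of control curves with her table.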